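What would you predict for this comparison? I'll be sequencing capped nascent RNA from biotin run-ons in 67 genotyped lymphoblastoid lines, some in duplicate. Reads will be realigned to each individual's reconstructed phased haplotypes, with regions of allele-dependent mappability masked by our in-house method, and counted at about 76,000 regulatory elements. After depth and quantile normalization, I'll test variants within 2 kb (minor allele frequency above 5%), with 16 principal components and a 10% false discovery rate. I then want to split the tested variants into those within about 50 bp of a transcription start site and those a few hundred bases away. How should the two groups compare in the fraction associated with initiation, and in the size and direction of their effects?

Capped nascent RNA marks where polymerase initiates, with little influence from RNA stability. Initiation depends on compact core promoter sequences, including the initiator at the start itself, the TATA region roughly 30 bp upstream, and downstream elements near +30, with activator sites clustered just upstream. A substitution there has a fair chance of hitting a base that matters. A few hundred bases away, you're often in flanking nucleosomal DNA, where important bases are sparser.

Start-proximal variants also fall inside your reads more often, so I'd ask whether easier alignment of one allele could manufacture an excess there. That would require substantial bias to survive both of your safeguards. Personal haplotypes remove the reference allele's advantage, and masking removes places where one allele maps less uniquely. An occasional genotyping error or awkward indel may slip through, but hardly enough to drive a comparison across 76,000 elements.

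So I'd predict a clearly higher associated fraction within 50 bp, with larger effects on average, although most variants in both groups will show no association. The farther group will still yield hits, some causal and some linked to proximal variants, which will soften the contrast. Neither group should have a strong overall direction, since alternative alleles can raise or lower initiation. Near the start, though, direction should be more predictable from sequence: alleles that better match the pyrimidine-purine initiator, especially CA, or a TATA box should generally give more initiation.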